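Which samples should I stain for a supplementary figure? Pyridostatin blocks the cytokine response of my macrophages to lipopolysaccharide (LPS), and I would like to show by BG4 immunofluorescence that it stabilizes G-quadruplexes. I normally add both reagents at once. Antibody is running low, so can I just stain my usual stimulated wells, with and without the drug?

**Best answer:** Spend the antibody on drug versus vehicle, both without LPS. Adding LPS first or at the same time can wipe out the BG4 increase, even when the drug is blocking cytokines, so your usual wells risk a false negative.

Keep your cells, concentration and treatment time. Quantify intensity per nucleus, then calculate the drug-to-vehicle ratio of means for three independent repeats. Look for values reliably above one. The interference is known from only one macrophage line, so add your usual pair to check it if any antibody remains.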